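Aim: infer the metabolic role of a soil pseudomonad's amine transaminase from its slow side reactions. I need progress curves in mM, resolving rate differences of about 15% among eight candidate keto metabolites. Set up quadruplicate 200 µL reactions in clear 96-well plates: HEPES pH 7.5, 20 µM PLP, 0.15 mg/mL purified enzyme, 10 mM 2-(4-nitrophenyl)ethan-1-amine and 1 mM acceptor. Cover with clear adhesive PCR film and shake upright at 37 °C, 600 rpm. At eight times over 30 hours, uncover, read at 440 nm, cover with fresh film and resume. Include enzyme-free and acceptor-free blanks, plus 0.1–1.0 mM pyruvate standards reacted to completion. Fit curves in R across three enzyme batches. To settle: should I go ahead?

Reagent supply looks adequate. Each turnover consumes one amine, and the resulting aldehyde captures a second to form the colored product, so 1 mM acceptor uses roughly 2 mM of the 10 mM donor. Assuming a 50 kDa subunit, the enzyme is about 3 µM, comfortably below the PLP concentration. Acceptor-independent color is covered by the blanks.

Water loss deserves a look because each discarded film carries away condensate. A rough loss of 1 to 2 µL per opening would total 4 to 8%. That could shift rates modestly, although for a dissolved dye read vertically, rising concentration and shortening path largely cancel.

The larger difficulty is that this donor's red product precipitates. Full conversion gives 0.2 µmol per well, or roughly 60 µg of solid, about twice the mass of enzyme. Readings are around four hours apart, ample time for particles to clump, settle or collect at the walls and meniscus. Any that reach the film are thrown away. The signal at 440 nm therefore depends on particle size and position as well as conversion, and it could flatten or fall while turnover continues. Shaking is unlikely to keep a sticky solid uniform enough to resolve 15% differences.

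The pyruvate standards do not correct this, since solid formed quickly need not resemble solid accumulated over 30 hours. Blanks contain too little product to reveal the bias, and replicates would share it.

The plan is very likely to detect active acceptors but carries a high risk of misleading concentrations and rankings, so it should not go ahead as written. Change the assay to a soluble readout: use 1-phenylethylamine, as the enantiomer the enzyme is confirmed to accept, and measure acetophenone by HPLC against authentic standards. Because acetophenone is volatile, run each time point in its own tightly capped vial and quench it whole.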